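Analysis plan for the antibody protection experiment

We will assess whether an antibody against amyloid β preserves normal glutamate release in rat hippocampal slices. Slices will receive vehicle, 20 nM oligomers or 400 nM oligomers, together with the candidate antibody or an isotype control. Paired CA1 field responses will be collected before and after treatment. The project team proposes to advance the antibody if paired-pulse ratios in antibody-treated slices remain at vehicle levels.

The proposed success criterion is an unchanged ratio under amyloid, which can coexist with altered release. We will therefore judge protection primarily by FM1-43 unloading, analyzing doses separately because the lower may increase release and the higher may decrease it. AMPA receptor desensitization before stimulation could mask an increase, although this is unreplicated and reports conflict on whether desensitization usually decreases the ratio. To check our preparation, supporting recordings will include 100 µM cyclothiazide in every arm, with its own effect estimated from time-matched slices lacking it. Imaging will take precedence in any disagreement.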